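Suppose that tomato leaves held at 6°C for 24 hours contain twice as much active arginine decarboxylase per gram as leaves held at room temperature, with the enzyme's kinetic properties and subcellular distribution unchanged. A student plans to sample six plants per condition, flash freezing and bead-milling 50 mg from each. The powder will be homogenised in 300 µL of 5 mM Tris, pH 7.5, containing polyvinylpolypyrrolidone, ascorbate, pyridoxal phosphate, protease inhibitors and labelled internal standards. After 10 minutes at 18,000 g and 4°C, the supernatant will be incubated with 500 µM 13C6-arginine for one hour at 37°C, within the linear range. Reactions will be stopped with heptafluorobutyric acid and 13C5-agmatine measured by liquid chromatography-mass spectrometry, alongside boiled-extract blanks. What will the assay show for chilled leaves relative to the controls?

Labelled agmatine accumulates in proportion to active enzyme, provided that both extracts offer similar reaction conditions. Equal tissue masses and unchanged subcellular distribution should give equal fractional recovery, while the label excludes any agmatine that accumulated during chilling.

One concern is that 5 mM Tris is a weak buffer, so leaf acids and warming to 37°C may lower the pH. This would alter absolute rates, but it would distort the ratio only if the two extracts ended up at substantially different pH values. With the same tissue diluted about sevenfold, one day of chilling is unlikely to cause that.

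Another is that chilling might raise unlabelled arginine, which competes with the tracer. As a rough estimate, a few hundred micromolar in the leaf becomes tens of micromolar in the extract, small beside the added 500 µM. Hiding a doubling would require the chilled extract to contribute at least as much extra arginine as was added, meaning several millimolar more in the leaf, which is unlikely.

The chilled samples should therefore yield about twice as much 13C5-agmatine per gram per hour as the controls, after internal-standard correction and subtraction of the boiled blanks.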